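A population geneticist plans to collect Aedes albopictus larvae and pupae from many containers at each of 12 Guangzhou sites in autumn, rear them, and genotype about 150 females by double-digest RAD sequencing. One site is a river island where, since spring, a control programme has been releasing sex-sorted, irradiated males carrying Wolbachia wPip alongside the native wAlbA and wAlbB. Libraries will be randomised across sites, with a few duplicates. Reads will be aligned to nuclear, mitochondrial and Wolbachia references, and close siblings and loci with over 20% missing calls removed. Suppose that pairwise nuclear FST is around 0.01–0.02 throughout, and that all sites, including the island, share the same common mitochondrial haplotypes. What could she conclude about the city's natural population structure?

Inference from FST was developed for naturally breeding populations, and it assumes that sampled genotypes reflect local ancestry, drift and migration. The island might violate this if the release strain had bred there. Released males are an unlikely route, since wPip makes their matings with wild females incompatible and irradiation further reduces fertility. Collecting larvae and pupae also avoids catching released adults.

Females that escape sex sorting are the more plausible route, but they are rare and irradiation sterilises them very effectively. To distort the comparison, their descendants would need to form an appreciable share of the island sample, probably with elevated FST. The island is no outlier. Shared mitochondrial haplotypes are consistent with this, although the release strain could carry a common haplotype. The Wolbachia reads offer a more direct check, because maternal descendants should carry wPip, distinguishable from the related wAlbB at diagnostic sites. Substantial contamination is therefore unlikely.

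Converting FST into migration rates also assumes equilibrium between drift and migration. Large mosquito populations drift slowly, so shared ancestry can keep FST low long after exchange declines. This limits estimates of movement but leaves the description of structure intact.

She could conclude that Guangzhou's natural population is only weakly structured, with roughly 1–2% of allele-frequency variation lying between sites and no strongly isolated site, including the island. This is consistent with substantial gene flow, recent common ancestry or both, without establishing random mating citywide. The island can reasonably stay in the analysis as a wild sample.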